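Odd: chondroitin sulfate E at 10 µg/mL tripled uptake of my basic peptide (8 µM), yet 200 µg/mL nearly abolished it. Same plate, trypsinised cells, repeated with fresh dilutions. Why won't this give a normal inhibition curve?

Most likely CS-E is forming complexes with your peptide as well as competing with the cell surface, so a bell-shaped curve is reasonable. At low doses, each long chain can gather many peptides into neutral or positive particles that settle onto cells and are probably endocytosed, so the increase need not mean more cytosolic delivery. In excess, it holds the peptide in negative, soluble complexes that bind cells poorly.

The numbers fit. At roughly three charges per disaccharide, 10 µg/mL supplies about 45 to 50 µM negative charge. If your peptide is around +8, it supplies 64 µM positive charge, putting you near neutrality, where aggregation is greatest. At 200 µg/mL, CS-E is in roughly fifteenfold excess. The ratio alone can't predict a boost, though, since low doses can also inhibit.

The main alternative is that some of the increase is aggregate stuck outside the cells, since complexed peptide can resist trypsin. I'd check in this order:

1. Mix peptide with 0, 10 and 200 µg/mL CS-E in your assay medium without cells. Measure light scattering, or spin at 16,000 g for 15 minutes and assay the supernatant. Particles or peptide loss mainly at 10 would support complex formation.
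2. Wash treated cells three times with cold heparin at 0.5 mg/mL before trypsin and, assuming a fluorescent label, take live confocal stacks. Internal puncta indicate real uptake, whereas surface clumps mean the increase is at least partly adherent material.
3. Compare 0 and 10 µg/mL CS-E, both at 4 °C. If endocytosis of particles causes the boost, it should vanish or reverse in the cold. Fragments too short to aggregate the peptide should give no boost at 37 °C.
4. Run twofold CS-E dilutions from about 0.4 to 400 µg/mL at both 2 and 8 µM peptide. If charge ratio governs the effect, the peak should move to about fourfold less CS-E at the lower concentration.

For a conventional inhibition curve, drop to about 1 µM peptide if signal allows and fit only the descending limb, reporting an apparent IC50. Keep mixing order, premixing time and serum constant, since all affect particle size. If your real question is whether cellular chondroitin sulfate mediates uptake, the boost doesn't rule that out, and chondroitinase ABC pretreatment tests it more directly.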